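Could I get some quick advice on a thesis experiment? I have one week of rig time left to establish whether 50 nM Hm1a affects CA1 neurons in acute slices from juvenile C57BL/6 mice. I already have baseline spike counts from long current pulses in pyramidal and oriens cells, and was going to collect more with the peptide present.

Use the week for synaptic stimulation, since long somatic pulses can leave counts unchanged in cells the peptide does affect. Without blockers, set Schaffer collateral shocks to fire each neuron on about five of ten trials at 1 Hz. Add Hm1a, keep the shock strength constant, and compare the change in spike probability with vehicle across cells. At this tipping point, a few millivolts decide whether a spike occurs. You should see increases in wild-type pyramidal cells as well as oriens interneurons, although inhibition is still operating.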